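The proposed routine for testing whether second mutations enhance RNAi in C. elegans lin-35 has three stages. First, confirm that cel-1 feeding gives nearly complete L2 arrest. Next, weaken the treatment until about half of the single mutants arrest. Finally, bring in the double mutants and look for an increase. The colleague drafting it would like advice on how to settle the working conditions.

Test the doubles before rejecting any baseline as too low. Start with OD600-matched cel-1 and vector cultures at 2:1, fed for 24 hours to first-day gravid adults reared on OP50. Collect eggs for 4 hours on fresh mixture, remove the mothers, and score when matching vector controls become adults, keeping everything at 20°C.

Together, these conditions leave lin-35 near 5% arrest, far below your target, while adding hpl-2 or lin-61 mutations brings it to about half. Replace the search for a midpoint with this entire protocol, running singles and doubles together.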